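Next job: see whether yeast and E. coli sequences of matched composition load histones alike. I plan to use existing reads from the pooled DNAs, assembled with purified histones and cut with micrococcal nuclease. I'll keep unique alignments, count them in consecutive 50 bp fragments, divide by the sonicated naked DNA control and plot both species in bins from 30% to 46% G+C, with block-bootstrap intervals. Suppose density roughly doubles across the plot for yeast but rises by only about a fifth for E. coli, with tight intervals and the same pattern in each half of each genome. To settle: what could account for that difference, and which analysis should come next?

Suppose you concluded that histones treat equivalent yeast and E. coli DNA differently, and that proved wrong. The step that tight intervals and split genomes cannot check is the matching, because equal G+C over 50 bp does not make two sequences equivalent to a nucleosome.

Arrangement is the strongest candidate. Yeast's A/T-rich DNA contains many long poly(dA:dT) tracts, especially between genes, and these resist wrapping. E. coli has far fewer long runs. Yeast's low-G+C bins would therefore be more depleted, steepening its curve. These tracts can deplete nucleosomes severalfold locally, so they could plausibly explain much of your gap. Nuclease preference for particular A/T-rich sequences could add to it, unseen by the sonicated control.

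The flanks also matter, since a nucleosome covers about 147 bp. A 30% window from E. coli, which averages about 51%, will usually have richer neighbours than one from yeast, which averages about 38%. That could shift the curve, and flatten it if the response levels off at higher G+C, although a shift alone would not turn a doubling into a rise of a fifth.

Could the chosen range be hiding the E. coli response? It omits most of that genome, so you cannot call E. coli insensitive to G+C overall. But fragments above 46% cannot alter the contrast between 30% and 46%, and the tight intervals show that you have enough data there. The shared range suits your question.

I would read the difference as real in these libraries, and most likely due to sequence features that 50 bp G+C misses, chiefly A/T runs. Next, recompute composition over 147 bp centred on each fragment, then compare species matched on both G+C and poly(dA:dT) length, also trying exclusion of windows near runs of six or more. I expect yeast's curve to flatten towards E. coli's. If a gap remains, examine dinucleotide content and periodicity, and use nuclease-digested naked DNA to separate cutting from loading.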